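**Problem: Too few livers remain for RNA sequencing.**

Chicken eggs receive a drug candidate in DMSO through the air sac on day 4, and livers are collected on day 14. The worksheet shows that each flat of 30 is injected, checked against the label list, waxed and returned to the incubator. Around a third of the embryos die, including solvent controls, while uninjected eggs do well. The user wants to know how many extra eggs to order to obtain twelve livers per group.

Waxing comes after the whole flat has been injected, which means that dosed eggs are standing blunt end up. A young embryo floats just below the air sac in that position, probably in the path of concentrated DMSO, and a wait of only minutes is reported to raise losses. Ordering extra eggs would leave you sequencing the survivors of uneven solvent stress.

**Remedy:** Melt the wax and check the labels beforehand. Inject a single egg, close the hole and place it on its side straight away. Only then reach for another. Alternate between treatments, and keep the eggs horizontal for the remaining incubation.

**Check:** The evidence is practical experience and the mechanism is unproven, so run a small batch of solvent and uninjected eggs this way. Losses of roughly one in ten are a reasonable target. If they stay high, look for delays and pierced membranes, then lower the volume.

**Order:** Divide twelve by the new surviving fraction, and add an allowance for infertile eggs and deaths caused by the drug.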